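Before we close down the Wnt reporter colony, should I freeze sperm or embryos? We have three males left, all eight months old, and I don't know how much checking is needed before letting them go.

Freeze sperm, and do it now. For a single reporter allele on a standard background it is cheap, needs no females up front, and three males should give plenty. Eight months is normally fine. Embryos are worth the extra cost only if you need to preserve several unlinked alleles together or an unusual background, and with only males left you would recover just half of that background anyway.

First, regenotype each male from a fresh biopsy and pair him with one or two young wild-type females. That tests fertility and gives you carrier pups as insurance. Use one pregnancy per male to check the expected reporter pattern at around E10.5, because transgenic Wnt reporters can silence while still genotyping positive.

Have your core or a repository do the freezing, ideally after the males have been separated from females for several days to a week. Collection from the cauda epididymis is normally terminal, so freeze two males first and keep the third until the results are back. Aim for roughly 10 to 20 straws each, keep the males separate, and split the straws between two liquid nitrogen tanks, preferably at different sites.

The check that matters is IVF from a thawed straw, since motility alone doesn't prove fertility. Ask for the two-cell rate for each male and, if the line is irreplaceable, a transfer that produces live, genotyped carriers. Allow two to three months, and close the colony only once that has passed. If fertilization is poor, use the remaining male or his sons for another freeze or to make embryos by fresh IVF.

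Store the genotyping protocol, background details, expression images and some positive control tissue with the records. Before paying for any of this, search the International Mouse Strain Resource. Several common Wnt reporters are already archived, and if yours is one, reordering later may be all the backup you need.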